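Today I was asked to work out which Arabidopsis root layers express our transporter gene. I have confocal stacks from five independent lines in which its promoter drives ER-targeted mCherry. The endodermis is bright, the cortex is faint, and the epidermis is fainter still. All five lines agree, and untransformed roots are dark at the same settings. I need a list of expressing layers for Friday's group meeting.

Normally I would count every layer above background, but this construct can also yield free mCherry, which crosses plasmodesmata and mimics weak expression. All five lines would share that flaw. I'll take thin, high-magnification sections through cortical and epidermal nuclei, exposing for those cells. A network and a ring around a dark nucleus mean ER signal, so that layer goes on my list. If I see only filled nuclei and cytoplasm beside an endodermis with ER signal, I'll write "probably receives mobile protein, although weak expression is not excluded."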